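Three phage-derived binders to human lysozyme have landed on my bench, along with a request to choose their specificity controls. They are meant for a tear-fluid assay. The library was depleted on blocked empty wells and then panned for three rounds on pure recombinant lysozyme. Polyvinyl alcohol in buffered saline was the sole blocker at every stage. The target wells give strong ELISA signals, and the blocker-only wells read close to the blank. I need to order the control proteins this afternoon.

Does the blocker add anything to my order? It would if it contained a relative of the target, as milk does with α-lactalbumin, because clones binding that relative can survive depletion. But these selections used only polyvinyl alcohol, a synthetic polymer, so there was no blocker protein for them to recognise.

The ordinary panel is right. I will prioritise any lysozyme relatives expected in tears, include albumin as an unrelated protein and cytochrome c as a charge match, and run the parent scaffold alongside. I can place the order as usual.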